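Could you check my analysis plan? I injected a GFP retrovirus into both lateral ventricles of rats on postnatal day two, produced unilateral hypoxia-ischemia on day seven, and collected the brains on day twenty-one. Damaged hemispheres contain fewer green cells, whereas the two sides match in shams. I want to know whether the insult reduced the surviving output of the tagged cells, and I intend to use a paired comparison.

Your paired comparison is appropriate. Unequal starting populations are a concern when retrovirus goes in shortly after an insult, because many of the dividing progenitors it would infect are already dead. You injected five days before the injury, so labeling took place in two healthy hemispheres with comparable founder pools.

Count green cells through matched regions, calculate the damaged-to-opposite ratio for each rat, and compare those ratios with the shams. You can read a lower ratio as reduced surviving output from cells that were already tagged.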